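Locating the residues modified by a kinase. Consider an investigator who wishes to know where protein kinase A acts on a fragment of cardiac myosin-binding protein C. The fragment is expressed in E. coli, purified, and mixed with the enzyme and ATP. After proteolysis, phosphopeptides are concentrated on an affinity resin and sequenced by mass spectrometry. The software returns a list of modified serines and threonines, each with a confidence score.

Detection alone does not identify the responsible enzyme. A bacterially expressed substrate may yield up to about half its listed sites without added kinase, and these appear irregularly between runs. Prepare at least three substrate-plus-ATP controls and three kinase reactions from one batch, and carry all through the same digestion, enrichment and spectrometry. Quantify each phosphopeptide in every run against a spiked standard. Assign a residue to the kinase only if its signal reproducibly exceeds control levels, allowing for replicate variation. Because published experience is inconsistent, determine the background for each preparation.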